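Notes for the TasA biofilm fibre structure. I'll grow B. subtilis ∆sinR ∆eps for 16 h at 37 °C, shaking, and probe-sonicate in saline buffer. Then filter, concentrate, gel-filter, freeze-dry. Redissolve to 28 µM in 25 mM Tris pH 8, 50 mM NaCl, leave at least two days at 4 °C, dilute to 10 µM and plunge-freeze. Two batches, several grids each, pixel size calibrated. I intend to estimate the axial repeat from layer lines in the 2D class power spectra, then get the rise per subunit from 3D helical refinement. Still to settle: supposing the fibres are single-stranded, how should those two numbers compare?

In a single-stranded helix, each subunit is related to the next by one rotation and one axial translation, the rise. Density projected onto the fibre axis therefore repeats once per subunit, and the first meridional reflection falls at the reciprocal of the rise. There is no second, staggered strand to make the spacing along a strand a multiple of the overall rise.

The twist also produces off-meridional layer lines, including one corresponding to the pitch, which equals the rise multiplied by the number of subunits per turn. I will take the axial repeat from the first meridional line and check it against the spacing of the beads of density in the class averages. For a protein of about 26 kDa joined end to end, that spacing should be roughly 4–5 nm.

Could sonication, freeze-drying and reassembly give an architecture different from that in a biofilm? That bears on how far the final model describes native fibres, but to upset this comparison it would have to affect one measurement differently from the other. Both come from the same images of the same reassembled fibres, which are single-stranded by assumption. Any change in subunit spacing would move both numbers together, so the preparation does not alter the prediction.

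The layer-line estimate will be the coarser one, limited by box length, fibre curvature and out-of-plane tilt. With a 500 Å box and a repeat near 50 Å, one Fourier pixel corresponds to about 5 Å, although locating the peak centre or using higher orders should narrow that to roughly 1–2 Å. Any remaining pixel-size error scales both values equally.

The axial repeat and the refined rise should be essentially equal, within roughly 1–2 Å in both batches, with one TasA subunit per repeat.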